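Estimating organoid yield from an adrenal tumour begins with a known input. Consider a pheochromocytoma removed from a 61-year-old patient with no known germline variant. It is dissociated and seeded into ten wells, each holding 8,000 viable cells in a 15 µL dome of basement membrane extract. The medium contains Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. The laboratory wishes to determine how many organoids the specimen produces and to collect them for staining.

Scan every well from one wall to the other, on the day of seeding and each week afterwards. Use 4× tiles that include the floor and the full height of the gel, and mark its starting boundary. Organoids can arise past that boundary from about day 14. Within it, a cellular web appears near week three and tightens into a dense cluster near week four. Attending only to the dome risks counting and collecting this cluster while the organoids go unnoticed.

Calculate each well's yield as organoids ÷ 8,000, giving the day and separate inside and outside figures. Keep the size threshold constant, and omit dense clusters and aggregates present at seeding.

When feeding, draw medium slowly from an empty area and look through it for organoids. When harvesting, take the medium, then a floor rinse, then the dome, isolating the cluster. Rescan to check recovery.

Support for this sequence is narrow, so verify it in the weekly images. To assess tumour identity, compare synaptophysin, chromogranin A, SOX10 and nestin with the original tissue.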